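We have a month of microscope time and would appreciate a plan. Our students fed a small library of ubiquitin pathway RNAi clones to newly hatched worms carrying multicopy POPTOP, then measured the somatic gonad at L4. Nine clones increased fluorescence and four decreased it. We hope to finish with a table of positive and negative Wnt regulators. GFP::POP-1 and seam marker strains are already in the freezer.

Thaw both strains, because your table must rest on them. At this stage, gonadal POPTOP can go up when nuclei retain POP-1. Loss of the positive regulator LIT-1 increases it roughly two- to threefold, so your nine bright clones could include either kind of regulator.

1. Confirm how your strain behaves, since experience elsewhere is mixed. Relative to matched controls, expect about tenfold dimming with sys-1 RNAi and brightening in temperature-sensitive lit-1 mutants shifted for the day before imaging.
2. For every hit, compare nuclear GFP::POP-1 in the L4 gonad with vector controls.
3. Count seam cells against the normal 16 per side. Feeding from hatching can miss fate changes, so begin with mothers and dilute lethal clones.
4. Divide posterior by anterior nuclear GFP::POP-1 in seam sisters. About 0.75 is normal, while values near 1 indicate lost asymmetry.
5. Interpret these together, remembering that seam evidence is indirect. List bright hits with surplus nuclear POP-1 and too few seam cells as possible positive regulators. Mark anything supported only by fluorescence as unclassified, including dim hits.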